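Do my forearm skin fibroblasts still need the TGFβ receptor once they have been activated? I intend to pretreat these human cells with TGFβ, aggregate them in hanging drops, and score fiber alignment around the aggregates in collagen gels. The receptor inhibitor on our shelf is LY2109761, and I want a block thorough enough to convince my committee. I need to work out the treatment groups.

One generous dose would mislead me. In such aggregates, 2 µM suppresses remodeling, whereas 20 µM drives it through MEK–ERK even without added TGFβ, leaving SMAD silent and the cells viable. Alignment itself must therefore guide my dosing.

I'll dilute threefold from 20 µM to below 1 µM, add TGFβ 90 minutes later, and score at 72 hours. Every dose gets a drug-only partner, with DMSO matched at no more than 0.2%. I'll judge receptor dependence at about 2 µM, against vehicle.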